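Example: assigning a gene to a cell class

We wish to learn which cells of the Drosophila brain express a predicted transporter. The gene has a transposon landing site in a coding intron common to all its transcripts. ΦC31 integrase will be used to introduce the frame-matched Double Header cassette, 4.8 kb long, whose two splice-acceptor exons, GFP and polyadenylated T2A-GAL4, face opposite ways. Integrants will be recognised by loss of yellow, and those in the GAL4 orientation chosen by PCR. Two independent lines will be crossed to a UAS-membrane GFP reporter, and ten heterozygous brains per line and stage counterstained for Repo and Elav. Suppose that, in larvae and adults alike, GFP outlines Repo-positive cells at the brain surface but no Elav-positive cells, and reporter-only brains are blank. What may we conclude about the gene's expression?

Let's trace where the fluorescence comes from. The gene's own promoter makes a transcript that splices into our cassette, and T2A releases GAL4 during translation. Because the intron is shared by all transcripts, we sample every isoform. GAL4 then drives membrane GFP, so we see the outlines of expressing cells, without learning where the transporter sits within them.

Could 4.8 kb of insert, or the second exon, distort that pattern? The GFP exon faces backwards, so its splice signals are not presented in the host transcript. Flies routinely transcribe introns longer than this, and the polyadenylation signal after GAL4 is meant to end the message anyway. To mislead us, the insert would have to silence neuronal expression selectively or create expression in surface glia at both stages. A modest change in output is much more plausible, and GAL4 amplification makes that unlikely to alter the cell class. Our two lines share a landing site, so their agreement chiefly excludes a faulty integration event.

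Could the signal be reporter leak or a remnant of earlier expression? Blank reporter-only brains answer the first point. GAL4 and GFP do persist for a while, but finding the same pattern in larvae and adults favours continuing expression. The brains also retain an intact copy of the gene, so truncating the tagged allele is unlikely to change their cell types.

We may conclude that the gene is expressed in surface glia of the larval and adult brain, with no detectable neuronal expression. These cells form the blood–brain barrier, a sensible place for a transporter. Deciding between perineurial and subperineurial glia, or both, would take closer morphology or subtype markers.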